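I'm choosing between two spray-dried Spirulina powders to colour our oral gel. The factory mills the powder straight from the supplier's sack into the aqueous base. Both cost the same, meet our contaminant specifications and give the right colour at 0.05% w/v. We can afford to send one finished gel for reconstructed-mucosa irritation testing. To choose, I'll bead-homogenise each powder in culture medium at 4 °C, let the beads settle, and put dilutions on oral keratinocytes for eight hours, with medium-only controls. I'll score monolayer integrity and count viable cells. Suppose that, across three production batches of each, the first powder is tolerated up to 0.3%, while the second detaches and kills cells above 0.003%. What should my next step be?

The intended level is 0.05%. The first powder is tolerated at six times that concentration, while the second causes damage above roughly one seventeenth of it. A hundredfold gap across three batches each is too large and consistent to blame on pipetting or one bad sack. What matters is whether the preparation created a difference that the product would lack.

Bead homogenisation releases cell contents as well as dispersing powder, and working at 4 °C preserves enzymes. Active proteases, for example, could detach keratinocytes. That could mislead if manufacture included cooking or extraction, but the factory mills the powder straight into an aqueous base. Whatever the beads release could plausibly reach the gel too. Heating the samples would make them less representative.

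Letting the beads settle leaves fine debris and any microbes in suspension. These could contribute to the damage, but they also travel from sack to product, with no removal step described. Bead wear should be similar for both powders and is an unlikely explanation for such a gap. Salts or residual alkali should hardly shift buffered medium at 0.003%, which is only 30 micrograms per millilitre.

Spirulina pigments can distort optical viability assays, but they cannot make a monolayer physically detach. Medium components might mask some activity, although both powders met the same medium. A bare monolayer is also generally more vulnerable than stratified mucosa, so the second powder might prove tolerable in a gel. With equal price and colour, there is nothing to gain by spending the only test on that possibility, and identifying the harmful component would not change the choice.

The next step is to make the gel with the first powder at 0.05%, using the normal factory process, and send it for reconstructed-mucosa testing. I would use one of the batches already screened so that the results can be connected. I am confident that this is the better candidate, while the tolerability of the complete formulation remains for that test to establish.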